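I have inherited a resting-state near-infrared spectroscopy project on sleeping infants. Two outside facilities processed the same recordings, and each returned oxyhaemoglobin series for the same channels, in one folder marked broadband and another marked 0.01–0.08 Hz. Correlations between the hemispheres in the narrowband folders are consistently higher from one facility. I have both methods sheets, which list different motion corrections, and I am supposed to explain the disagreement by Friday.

Ordinarily I would rank the differences between the methods sheets, but a sheet can list a filter that never ran. I could end up blaming motion correction for leftover heartbeat.

So I'll subtract each facility's two versions, infant by infant. All zeros would mean its filter option changed nothing. Spectra will show which files really lose power above 0.08 Hz, since detrending alone can suppress the low end. Then I'll put both truly broadband sets through one filter and compare the Fisher z gaps before and after. Only what survives needs another explanation.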